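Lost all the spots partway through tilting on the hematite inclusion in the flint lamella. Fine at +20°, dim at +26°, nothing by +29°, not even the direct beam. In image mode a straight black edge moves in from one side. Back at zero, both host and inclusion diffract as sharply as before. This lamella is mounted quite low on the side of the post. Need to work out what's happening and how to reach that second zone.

Something is blocking the beam, almost certainly the post or grid body, given the low mount. A straight edge moving in and loss of the direct beam mean shadowing, and the sharp patterns at zero show that the sample is fine. The holder rim or clamp is the other candidate. To tell which, follow the edge at low magnification while tilting from +20°.

Try negative tilt first, as the clearance is often lopsided. Index your first hematite zone and calculate which other zones fall within the clear range, using the second tilt axis if you have one. An equivalent or different low-index zone will usually serve for identification.

If you need that exact zone, reload with the grid rotated about 90° in a double-tilt holder if the holder is the obstruction. If it is the post or grid, rotating or flipping won't help, because the obstruction travels with the crystal. You would need the lamella remounted at the top of a post by FIB.

Before risking that, collect patterns in 1° steps across the clear range, which will often give you the cell. Next time, ask for a mount near the post tip.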